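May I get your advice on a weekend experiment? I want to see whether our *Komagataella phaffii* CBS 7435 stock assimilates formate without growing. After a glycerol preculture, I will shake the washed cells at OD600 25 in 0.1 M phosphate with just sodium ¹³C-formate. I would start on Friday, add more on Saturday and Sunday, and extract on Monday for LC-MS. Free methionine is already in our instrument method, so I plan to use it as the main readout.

Move the extraction to Saturday, 24 hours after you start. By Monday, the free metabolites will have lost part of the label they gained on the first day, and your weekend additions will not prevent that. You would underestimate assimilation. You would also be unlikely to notice, because methionine is the exception that hangs on to its ¹³C.

1. Add serine, glycine and aspartate to the instrument method. These are the compounds to trust if you ever evaluate a longer incubation.
2. Set up replicates at 30 mM sodium ¹³C-formate, with an identical set on unlabelled formate.
3. Check the concentration after 7, 17 and 22 hours, topping up to 30 mM on each occasion. This pattern is practical, though it has not been optimised by comparison.
4. Quench two hours after the last addition, and assess enrichment against the unlabelled set.

Starting at 3 pm on Friday puts the feeds at 10 pm, 8 am and 1 pm. Harvest at 3 pm on Saturday.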